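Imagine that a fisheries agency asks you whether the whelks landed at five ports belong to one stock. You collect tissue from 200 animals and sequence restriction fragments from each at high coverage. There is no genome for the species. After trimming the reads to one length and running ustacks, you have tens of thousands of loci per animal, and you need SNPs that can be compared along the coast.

Most of you would reach for cstacks now. Be careful, because it can lose the bulk of the tags your animals share, particularly well-covered ones, and it won't tell you.

Instead, treat each consensus as though it were a read. Name it uniquely, including the animal's identifier, assign constant high qualities, and put everything in one FASTQ. Now run ustacks again with `-m 1 -M 2 -N 4`. Why a minimum depth of one? Each record has already earned its place as a locus. Keep the clusters represented in half the animals or more.

Next, ask what happens if two alleles both enter your reference. Each collects its own reads, and you never see the heterozygote. So compare all tags using blastn, and retain one per group at 98% identity or higher. Then use Bowtie 2 and GATK, with about eight reads per genotype.

The supporting evidence is sparse and comes from plants. For whelks, compare both mergers yourselves, screen for repeats, and tighten the settings if excess heterozygosity suggests combined paralogs.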